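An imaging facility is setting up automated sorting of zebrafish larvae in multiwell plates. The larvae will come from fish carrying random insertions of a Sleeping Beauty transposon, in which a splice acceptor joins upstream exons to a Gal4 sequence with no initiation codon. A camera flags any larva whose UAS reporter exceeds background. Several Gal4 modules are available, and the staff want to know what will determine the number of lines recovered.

The camera flags a larva only when its signal exceeds a threshold T. As a rough model, write the signal as E × f × A, where E is the trapped gene's expression, f is the fraction of activity surviving fusion, and A is activator strength.

A gene is therefore detectable when E > T/(f × A). Because Gal4 has no start codon, the host gene sets both E and f. Lowering A excludes more genes, potentially nearly all of them, and sorting more larvae does not change that cutoff.

Choose Gal4-VP16, then. Attenuated Gal4-FF seems safer, but it can leave a small screen empty, while the toxicity of overexpressed Gal4-VP16 has not been evident in trap fusions.

This mechanism is inferred, and support comes from one backbone, so test yours before raising founders. Inject about 25 pg of each candidate plasmid, including the Gal4-VP16 version, with and without 25 pg of transposase mRNA. Image at three days with automatic exposure disabled. Require dark controls, and redesign any vector dimmer than Gal4-VP16. Raise the brightest 20–30% from one that passes.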